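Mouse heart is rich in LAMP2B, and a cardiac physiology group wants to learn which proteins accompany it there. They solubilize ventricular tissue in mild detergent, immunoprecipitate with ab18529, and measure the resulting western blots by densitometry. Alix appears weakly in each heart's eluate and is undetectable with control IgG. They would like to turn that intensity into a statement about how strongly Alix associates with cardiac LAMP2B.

A quick reading would credit all the Alix to LAMP2B, although LAMP2A may have delivered it. Antibody ab18529 can capture substantial LAMP2A, an isoform that associates with Alix and CD63. That knowledge rests on one human cell line, so it needs checking in mouse.

Each captured isoform contributes its own passengers. Above background, the Alix signal is therefore roughly

P = aA + bB,

where A and B are the recovered amounts of each isoform, and a and b are the Alix carried per unit. A positive P does not require a positive b, and a pan-LAMP2 blot reports only the combined isoforms.

Measure A by probing the eluate with a LAMP2A-specific antibody. Estimate a as P/A in a parallel ab18528 pulldown, using unsaturated bands on the same blots. If the two pulldowns give similar P/A, LAMP2A alone could explain the signal. This is approximate, because tail antibodies can displace partners.

The decisive step sets A to zero. Repeat with tissue lacking only LAMP2A, confirming that LAMP2B and Alix remain in the input. Assign Alix to LAMP2B only if it still precipitates and is lost when LAMP2B is absent.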